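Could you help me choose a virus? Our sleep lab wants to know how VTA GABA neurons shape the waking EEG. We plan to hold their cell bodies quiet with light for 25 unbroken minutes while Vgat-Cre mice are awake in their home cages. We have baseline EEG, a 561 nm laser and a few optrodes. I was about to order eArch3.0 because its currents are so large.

Order Cre-dependent AAV5-eNpHR3.0 instead. In these neurons it can sustain inhibition for about half an hour, whereas eArch3.0 can fade within a minute. Large currents in other preparations do not predict how a circuit responds to prolonged pumping, so with Arch an unchanged EEG might only mean that firing had resumed.

Inject about 0.5 µL per side and wait at least four weeks. Deliver about 10 mW continuously through 200 µm, 0.22 NA fibers, giving fluorophore-only controls identical light.

The evidence is thin and labs' results are mixed, so check with your optrodes first. Find responsive units with one-second pulses, then illuminate for all 25 minutes. Calculate 100 × light-on rate / light-off rate, using bins of seconds for the first minute and minutes afterward. Compare waking with waking, since arousal affects firing. Test each bin against 100% with Bonferroni-corrected one-sample tests, and proceed if late suppression is about as deep as early suppression. If you will score sleep afterward, keep recording past light offset to catch any rebound.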